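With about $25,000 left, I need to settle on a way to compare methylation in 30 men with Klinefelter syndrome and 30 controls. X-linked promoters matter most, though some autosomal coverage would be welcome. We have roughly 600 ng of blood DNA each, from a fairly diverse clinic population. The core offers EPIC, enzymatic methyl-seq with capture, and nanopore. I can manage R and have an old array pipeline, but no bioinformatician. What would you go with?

I would go with EPIC. It covers most X-linked promoters, includes broad autosomal coverage, fits your DNA supply and is manageable alone in R. At roughly $300 to $400 per sample with processing, 60 would cost $18,000 to $24,000, so get an inclusive quote first.

Submit 300 to 500 ng measured by Qubit, and balance groups and ages across slides and positions. Eight slides leave four spare positions, which I would fill with 46,XX references if affordable, to show what ordinary X inactivation looks like.

The analysis needs a few deliberate choices:

- Update the pipeline for EPIC v2, which has a new manifest and replicate probes. SeSAMe handles these, and you should check that no old step discards chrX.
- Use per-sample processing, such as noob with dye correction and pOOBAH. Quantile normalisation across karyotypes can distort real X differences, and automatic sex checks may reject XXY samples.
- Analyse X separately. XXY values average an active and an inactive X, so inactivated island promoters often read around 0.3 to 0.5, versus near zero in controls, while escape promoters stay low in both. Get karyotypes, since mosaicism dilutes this.
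- Mask cross-reactive probes and variants across the relevant ancestries. Use a recent v2 annotation and count each list's X entries separately, because an old pipeline's variant list may omit X even when its cross-reactive list covers it. Controls are hemizygous, so one variant can mimic a dramatic difference. Favour promoters where several probes agree.
- Use limma and DMRcate, adjusting for age, cell proportions, ancestry and smoking, and record testosterone treatment. Expect good power for large X effects but little for subtle autosomal ones.

Capture EM-seq is better if essential promoters lack probes or you need every CpG, provided the core does the analysis. Nanopore is best for separating the two X haplotypes, but adequate depth for 60 samples would strain both your DNA and budget.

Before ordering, check your priority promoters against the masked v2 manifest, since poor coverage there is the main thing that would change my choice.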